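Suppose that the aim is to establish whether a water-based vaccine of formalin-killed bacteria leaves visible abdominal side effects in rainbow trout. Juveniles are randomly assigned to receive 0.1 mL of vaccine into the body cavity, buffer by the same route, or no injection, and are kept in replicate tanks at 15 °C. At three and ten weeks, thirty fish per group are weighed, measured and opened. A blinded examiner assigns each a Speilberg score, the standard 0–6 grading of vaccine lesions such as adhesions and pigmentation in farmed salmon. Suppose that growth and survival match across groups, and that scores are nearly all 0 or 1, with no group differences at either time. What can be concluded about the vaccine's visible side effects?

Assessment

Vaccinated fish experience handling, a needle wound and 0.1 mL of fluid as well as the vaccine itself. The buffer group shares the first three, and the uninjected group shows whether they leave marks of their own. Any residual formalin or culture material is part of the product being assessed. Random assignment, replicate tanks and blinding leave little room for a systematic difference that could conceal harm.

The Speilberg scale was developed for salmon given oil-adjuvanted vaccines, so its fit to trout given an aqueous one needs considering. Its grades chiefly follow the extent of adhesions, and pigmentation contributes only once lesions are severe. The important question is therefore whether a milder vaccine in another species could leave marks without sticking organs together. If so, all three groups could score 0 or 1 while looking different inside.

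The trial's description allows either possibility, and the rest comes from limited experimental evidence. Trout can form pigment spots in the abdominal fat without accompanying adhesions, including after vaccines containing no oil. These may become less frequent over the following weeks, so a late examination alone could understate them. Support for that time course is slight, and the welfare cost of small spots is unknown.

The data firmly support minimal adhesions at three and ten weeks, but they do not establish an absence of visible side effects. That claim needs a blinded assessment at both times, with pigmentation given its own grade from 0 to 3 and compared across the existing groups. Distension and free fluid should be noted separately during the same examination.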